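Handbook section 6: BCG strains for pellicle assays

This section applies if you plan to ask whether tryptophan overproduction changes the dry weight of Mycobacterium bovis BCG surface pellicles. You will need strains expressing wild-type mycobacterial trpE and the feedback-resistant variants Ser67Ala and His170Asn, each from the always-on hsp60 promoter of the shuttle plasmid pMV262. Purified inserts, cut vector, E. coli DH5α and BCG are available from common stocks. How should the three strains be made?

1. Reserve DH5α for the wild type, because both variant constructs consistently fail to clone there.
2. Dephosphorylate the vector before ligating, to reduce empty clones.
3. Electroporate the desalted variant ligations directly into competent BCG, because this route delivers correct clones of both.
4. Recover without antibiotic and plate every cell, since the yield is uncertain.
5. Give slow-growing BCG three weeks at 37°C on 7H11 containing 25 µg/mL kanamycin.
6. Run colony PCR across vector-insert junctions to exclude chromosomal signal, then bank clones confirmed by digestion and sequencing.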